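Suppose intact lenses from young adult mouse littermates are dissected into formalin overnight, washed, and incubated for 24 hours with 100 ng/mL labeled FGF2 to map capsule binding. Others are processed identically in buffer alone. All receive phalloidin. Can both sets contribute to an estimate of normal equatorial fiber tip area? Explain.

Model answer: Age differences might seem an obstacle, but the animals are littermates. More striking is the exposure of reference tissue to a signal at a dose used to induce change. That can shift a baseline, provided the cells can respond. Living mouse lenses stay near normal for a day at about 1 ng/mL FGF2, whereas even 5–25 ng/mL further suppresses protrusions and packs tips more tightly.

These lenses are fixed before they meet FGF2. Dead, crosslinked fibers cannot signal or remodel their actin.

The 1 ng/mL maintenance dose therefore applies to living cultures, and 100 ng/mL can stay here. Pool both sets, measure tips at matched distances from the fulcrum, and treat each mouse as one replicate.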